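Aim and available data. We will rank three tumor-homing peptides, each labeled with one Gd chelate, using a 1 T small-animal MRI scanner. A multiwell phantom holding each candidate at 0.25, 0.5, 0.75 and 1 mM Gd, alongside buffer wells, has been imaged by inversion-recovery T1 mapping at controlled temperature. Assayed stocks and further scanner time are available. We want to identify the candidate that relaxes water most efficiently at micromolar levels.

Each well's relaxation rate is the buffer rate plus a contribution that depends on how much Gd is present and how quickly it tumbles. If a peptide self-associates in the richer wells, its relaxivity there may be around twice the dilute value. Slopes from the existing phantom could therefore reward association that disappears on dilution.

We will image a second phantom with eight levels per candidate, spanning 0.02–2.5 mM as solubility allows. Buffer and low-concentration wells will be replicated across positions, because baseline bias creates an apparent trend proportional to 1/c.

The primary outcome will be relaxivity per well, (1/T1well − 1/T1buffer)/c, in mM⁻¹ s⁻¹, displayed with uncertainties against log concentration. Candidates with constant values will receive one regression slope. The others will be reported as curves. Ranking will use dilute plateaus, and where none is reached, the lowest reliable estimate will be flagged as a probable upper bound.

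Because this behavior is documented for few peptides, we will assess each candidate independently. The ranking will apply to unbound probes at this field and temperature.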